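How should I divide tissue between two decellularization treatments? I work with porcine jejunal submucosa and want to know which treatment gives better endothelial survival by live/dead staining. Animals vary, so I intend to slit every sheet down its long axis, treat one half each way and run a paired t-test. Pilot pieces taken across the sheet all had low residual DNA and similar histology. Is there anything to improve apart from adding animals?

Change the cut first. Lay out a sheet with the serosa removed and look for a smooth region beside a wrinkled one. A long slit can separate them, so your test would compare tissue type along with treatment. After a week, endothelial viability can be some 40 percentage points better on the smooth part, which can outweigh a detergent effect and reverse your conclusion. Your pilot assays would miss that, and extra animals will not help if each treatment keeps its side.

Photograph the regions, separate them at their boundary, and randomly assign pieces of each to both treatments in every animal. Culture for seven days or longer, since early rankings can flip. For each animal, take A minus B on smooth tissue and A minus B on wrinkled tissue. Give each region a mean difference and confidence interval, counting animals as replicates, and combine them only if they agree.

The size of the regional gap rests on little evidence. Measure yours by comparing identically treated regions, and never subtract an assumed value.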